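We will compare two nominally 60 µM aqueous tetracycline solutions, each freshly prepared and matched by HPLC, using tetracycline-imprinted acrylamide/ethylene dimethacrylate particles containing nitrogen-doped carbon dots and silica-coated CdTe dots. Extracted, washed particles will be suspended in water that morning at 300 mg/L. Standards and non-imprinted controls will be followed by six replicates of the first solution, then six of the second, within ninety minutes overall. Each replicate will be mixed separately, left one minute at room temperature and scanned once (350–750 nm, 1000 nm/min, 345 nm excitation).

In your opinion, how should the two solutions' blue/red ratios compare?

Let's write down what differs between our two sets. HPLC matches the tetracycline, both solutions are fresh and aqueous, and both meet the same particle suspension. What remains is order, since the second set sees slightly older particles.

Would the ratio cancel any ageing? It largely cancels changes in lamp intensity or particle amount, which scale both colours together. It won't cancel selective bleaching of the blue carbon dots or corrosion of the red CdTe, so we need to size those. A 400 nm scan at 1000 nm/min takes 24 seconds, and each replicate is scanned once. Light exposure is therefore brief and equal, and it doesn't accumulate from one set to the next. The stock does age in water, but carbon dots are robust, the CdTe is protected by silica, and the crosslinked polymer should barely change at room temperature. At roughly two to three minutes per replicate, our sets are centred only about fifteen minutes apart. A 5% difference would need drift of roughly 20% per hour, which is implausible for these materials under such mild conditions.

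Then we have the one-minute incubation. Binding might not be quite complete, and the blue peak is read roughly twelve seconds before the red. However, each replicate is mixed separately and follows the same clock at the same concentration, so both sets are sampled at the same point in uptake. That error really does cancel, and a few seconds of handling variation would only add scatter.

We should therefore expect the same blue/red ratio for both solutions, within replicate scatter. Both should lie below the tetracycline-free value, because tetracycline quenches the blue emission while the protected red reference changes little, and both should read close to 60 µM against the standards.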